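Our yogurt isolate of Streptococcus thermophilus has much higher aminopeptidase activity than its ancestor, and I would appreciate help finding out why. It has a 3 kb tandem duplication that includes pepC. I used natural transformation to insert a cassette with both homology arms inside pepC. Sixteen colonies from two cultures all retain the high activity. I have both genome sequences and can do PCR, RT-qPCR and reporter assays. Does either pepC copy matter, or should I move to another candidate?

Keep pepC on your list until you know which copy those colonies lost. Although your cassette matches both, recovery can favor one overwhelmingly, and the copy responsible for the activity could be intact in all sixteen. Step 3 matters most.

1. Read the sequence ahead of each copy. The first probably has its ancestral upstream region. Ahead of the second, look for a highly expressed gene, such as a tRNA gene, in the same orientation with no terminator following it.

2. Measure pepC transcript against the ancestor. Dosage explains roughly a doubling, so a far larger rise suggests unequal copies.

3. Genotype every transformant by position. Place one primer downstream of the insertion site. Pair it with a primer upstream of the duplicated block to examine copy one, and with a junction-spanning primer to examine copy two. Look for the size shift caused by the cassette, and set aside clones that have lost the duplication. Simply detecting an intact and an interrupted pepC does not identify either.

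4. Collect about twelve clones from separate transformations, because your two cultures may have produced siblings. If both mutants appear, assay them side by side. If one never appears in n clones, the 95% ceiling on its share q is 1 − 0.05^(1/n), or 22% at twelve. A 95% chance of finding it requires ln(0.05)/ln(1 − q) clones, which is 299 at 1%, and no screen succeeds if q is zero.

5. If recovery is one-sided, redesign one arm to match sequence specific to the missed position. This is sensible but not validated, so genotype the new colonies as well.

6. Build three reporters, carrying no promoter, the pepC promoter, and the junction region plus the pepC promoter. Record growth along with signal, because a costly reporter can distort the comparison.

High transcript and a stronger junction reporter would make copy two the leading explanation. Proving it necessary still means disrupting it, and difficulty doing so is not proof that the cells need it to live.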